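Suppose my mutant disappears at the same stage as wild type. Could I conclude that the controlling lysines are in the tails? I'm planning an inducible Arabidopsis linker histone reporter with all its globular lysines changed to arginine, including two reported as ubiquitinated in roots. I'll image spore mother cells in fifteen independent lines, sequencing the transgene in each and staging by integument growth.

Best answer: People will ask whether the plants really carry the mutations, but sequencing every line covers that.

The weak point is reading no overall effect as no effect of any component. Two opposing influences can yield an ordinary-looking outcome. In your reporter, one arginine could prevent scheduled degradation while the rest cause loss some other way. Reduced protein stability is a plausible cause, though unconfirmed. You would turn to the tails with the real site left behind.

So no, you couldn't conclude that. In plant linker histone, a single globular substitution can give persistence that vanishes when the domain's other lysines are replaced too. A negative block leaves the domain open, without proving that the site is there. Mutate your two root sites individually and as a pair, and score the fraction of cells retaining signal per line. Also compare abundance with wild type before degradation starts and in neighbouring cells that keep the histone. A dim mutant's disappearance is particularly poor evidence.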